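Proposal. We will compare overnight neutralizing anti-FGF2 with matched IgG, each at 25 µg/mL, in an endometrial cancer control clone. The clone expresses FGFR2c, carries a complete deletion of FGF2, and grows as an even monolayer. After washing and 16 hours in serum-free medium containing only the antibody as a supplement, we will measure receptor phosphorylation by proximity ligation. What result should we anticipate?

Review. Cells are being deprived just before their baseline is read, and a reaction to preparation can pass for an inherent property. T cells from the brain's outer membrane, for example, reportedly survive stimulation less well if first digested free, possibly because digestion stresses them.

Starvation can similarly make a self-stimulating culture look inactive, probably by turning down its FGF2, leaving an antibody nothing to block. Experience differs between laboratories, so FGF2-producing cells need their ligand and signal checked with and without 10% serum.

This clone, however, has no FGF2 gene, and therefore no FGF2 loop for starvation to hide. Expect a specific antibody to give the same signal as IgG. Run the starved comparison as proposed, and take matching counts per nucleus as a true negative.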